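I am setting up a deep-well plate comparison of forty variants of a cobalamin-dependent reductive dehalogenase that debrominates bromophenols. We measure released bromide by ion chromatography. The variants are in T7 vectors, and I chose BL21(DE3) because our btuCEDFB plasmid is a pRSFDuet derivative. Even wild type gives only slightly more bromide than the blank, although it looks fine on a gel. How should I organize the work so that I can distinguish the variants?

Improve enzyme production before tuning the chromatography. Your wells may contain mostly protein that is misfolded or missing cofactors, which would limit any detector.

1. Transfer wild type to a trc vector and use DH5α. That pairing can be much more active than BL21(DE3) with no uptake plasmid at all. If you can borrow a strain engineered for iron-sulfur assembly, try that first, as it may be better still.
2. Bring the btuCEDFB plasmid along. It need not tie you to DE3 strains. Even without T7 polymerase, it can give around twice the cobalt loading and activity, perhaps because its many copies allow enough stray transcription.
3. Grow the cells with good aeration in rich medium. Supply 1 µM hydroxocobalamin at OD600 0.4–0.6. When they reach 0.8–1.0, chill them, purge with nitrogen, and add iron and cysteine. Induce overnight at 15 °C with 1 mM IPTG, and keep harvest, lysis and reactions anoxic.
4. Run a wild-type pilot with the same plasmids in each host, plus wells where empty pRSFDuet replaces the helper. The host advantage is not established across enzymes, and the helper's mechanism is unproven.
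5. Drive the reactions with titanium(III) citrate and methyl viologen. Subtract bromide found with lysate lacking the dehalogenase, divide by the amount of cells, and choose the highest value.
6. Move the variants into that system only when wild type is well above background. Until then, an apparently dead variant tells you little.
7. Purify wild type and the interesting variants. Occupancy is moles of cobalt divided by moles of enzyme, and a complete molecule holds one cobalt, eight irons and eight acid-labile sulfides. Divide each specific activity by its occupancy. If a variant then matches wild type, its mutation probably changed loading rather than catalysis.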